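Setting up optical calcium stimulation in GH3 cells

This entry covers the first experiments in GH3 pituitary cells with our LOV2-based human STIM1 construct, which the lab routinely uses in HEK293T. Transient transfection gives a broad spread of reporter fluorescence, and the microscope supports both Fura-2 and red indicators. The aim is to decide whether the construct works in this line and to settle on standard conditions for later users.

1. Transfect the actuator alone alongside a version carrying human Orai1 on the same transcript. An actuator that relies on native channels can respond less at high expression, whereas supplying the channel largely removes that dependence. Success in HEK293T does not settle the matter. A Drosophila actuator with Drosophila Orai is a faster alternative, but mixed human and fly pairs should not be expected to work.
2. Measure cells from barely fluorescent to very bright, including those that do nothing. This is the most important sampling rule, because choosing only bright cells may exclude your best responders.
3. Secure a true resting value. Use the first Fura-2 ratio frame, since ultraviolet excitation itself activates LOV2, or combine a red indicator with a near-infrared reporter.
4. Score the ratio change or (F − F0)/F0, with F0 as rest and F at a fixed time, so that cells are comparable. Begin around 100 seconds for the human actuator or 15 seconds for the fly pair, and adjust to your time courses.
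5. Draw response against reporter intensity for each construct. Look at the curve and use a two-sided correlation test, since the trend may run downward. That pattern rests on one β-cell line and may not hold in GH3.
6. Draw resting calcium against intensity too, because a high baseline can make a response look small. Stain dark-fixed cells for nuclear NFAT as an independent test of leak.
7. If the actuator alone trends downward, adopt the channel-containing construct or reduce expression, as more DNA could deepen the problem. Accept co-expression when bright cells regain their response, even if the curve is flat. Keep doses moderate, particularly for the fly pair, whose dark activity grows with expression.
8. For projects on endogenous Orai, titrate the actuator only, because added channels would obscure the ones being studied.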